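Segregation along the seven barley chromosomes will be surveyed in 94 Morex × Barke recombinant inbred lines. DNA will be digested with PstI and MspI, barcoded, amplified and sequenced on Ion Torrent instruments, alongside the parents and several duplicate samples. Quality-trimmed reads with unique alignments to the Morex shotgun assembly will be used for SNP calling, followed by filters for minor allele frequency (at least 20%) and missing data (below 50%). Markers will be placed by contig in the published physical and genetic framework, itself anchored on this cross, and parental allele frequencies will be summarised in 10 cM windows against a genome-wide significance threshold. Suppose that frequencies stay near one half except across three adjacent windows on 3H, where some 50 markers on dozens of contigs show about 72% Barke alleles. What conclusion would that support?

Let's follow an allele from the plant to the window average. At 72%, we have about 68 Barke lines and 26 Morex lines, against 47 of each expected. The standard deviation is about 4.8 lines, so we are roughly 4.3 standard deviations out, with a nominal probability of around 0.00002. That should pass a genome-wide threshold if most lines are scored. The 50 linked markers guard against genotyping error, but our sample size remains 94.

First, the allele must survive digestion, amplification and alignment. A restriction-site polymorphism or methylation difference can remove one parent's fragment, and divergent reads can fail to align. Those losses mostly act on individual markers, and alignment to Morex tends to lose Barke reads. To create our signal, we would need to lose about 60% of Morex calls selectively across dozens of contigs in one region. That is implausible and would leave conspicuous missing data.

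Next, the call gets a map position. A paralogous read or wrongly anchored contig could put it in the wrong place, but such errors would give scattered outliers. They would not assemble dozens of contigs with the same skew into three adjacent windows. The framework comes from this cross, so it isn't independent confirmation, but its linkage assignments suit these lines, and local ordering errors matter little at 10 cM.

Finally, we filter. A minor allele frequency of 28% clears the 20% cutoff. We might lose a few of the most skewed markers, which would slightly flatten the peak but could not create it.

We can conclude that this population has genuine regional segregation distortion on 3H favouring Barke, with no distortion detected elsewhere. The likeliest cause is preferential transmission or survival of a linked Barke allele during line development. These data don't identify the gene or distinguish gametic selection from viability, fertility or inadvertent selection during propagation, and one locus could account for all three windows.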